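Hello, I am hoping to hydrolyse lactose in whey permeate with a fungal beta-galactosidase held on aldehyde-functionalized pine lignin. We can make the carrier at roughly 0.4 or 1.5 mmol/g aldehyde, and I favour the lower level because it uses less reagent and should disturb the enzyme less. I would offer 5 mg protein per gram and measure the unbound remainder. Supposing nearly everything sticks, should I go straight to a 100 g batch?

Compare activities on a small scale first. Lysine dehydrogenase binds almost completely to aldehyde-functionalized birch lignin at low or high density, yet recovers far more activity at high density. Your enzyme and lignin could behave differently, but you should not assume that sparse is better or that bound means active.

1. Offer equal enzyme loads to 0.5 g of each carrier under identical conditions.
2. Prepare a third sample with polyethyleneimine, which improves recovery for that dehydrogenase and for a transaminase. Incubate 0.5 g dense lignin with 5 mL branched 60 kDa polymer (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h. Filter, reduce with 5 mL sodium borohydride (1 mg/mL) for 1 h, and wash. Bind 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C.
3. Wash all three solids and measure glucose release in your permeate.

Some enzymes remain almost inactive even on this coating, which would call for a conventional support. The coated dense lignin is your likeliest winner, so scale it to 100 g unless another sample hydrolyses lactose faster.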